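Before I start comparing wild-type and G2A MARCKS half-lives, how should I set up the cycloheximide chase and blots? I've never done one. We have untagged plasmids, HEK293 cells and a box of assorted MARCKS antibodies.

Choose the antibody first, ideally one against total MARCKS at the C terminus. An antibody against an unmodified N-terminal peptide may see G2A well but barely detect myristoylated wild type, even if the peptide omits Gly2, so your wild-type curve could follow only an unmodified minority. Not all will do this, but check any against a C-terminal antibody on both constructs before relying on it. Effector-domain antibodies can be affected by phosphorylation.

1. Test your chosen antibody on wild-type, G2A and empty-vector lysates. Untagged protein overlaps endogenous MARCKS, so you need expression well above background, or knockout cells.
2. Transfect one dish per construct and split into six-well plates the next day, so all time points share one transfection.
3. About 24 hours later, add cycloheximide at 50 micrograms per mL. Pilot 0, 2, 4, 8, 12 and 24 hours, with a final vehicle control.
4. Lyse whole cells in equal volumes of hot SDS buffer to recover membrane and cytosolic protein alike.
5. Load equal volumes on a 10% gel, about 15 micrograms at time zero, with dilutions to check linearity. MARCKS runs near 80 kDa despite being about 32 kDa. Check loading by total protein stain, and probe c-Myc, which should largely vanish within two hours.
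6. Normalize each construct to its own time zero and fit an exponential decay for each of three independent experiments. Half-life is 0.693 divided by the rate constant.

MARCKS may be long-lived. If it hasn't halved before the cells deteriorate, report a lower limit and switch to a SILAC or azidohomoalanine pulse-chase, favoring SILAC because MARCKS has almost no methionine.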